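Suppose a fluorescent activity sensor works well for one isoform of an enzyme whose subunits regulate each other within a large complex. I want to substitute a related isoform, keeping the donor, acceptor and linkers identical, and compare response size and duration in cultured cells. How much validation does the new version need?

Most people confirm that the new construct glows and responds to stimulation, but an unassembled subunit might do both. Identical tags do not guarantee identical behaviour. In cleared HEK293 lysate, the CaMKII sensor Green Camui forms full-size complexes as the α isoform and gives a large share of smaller species as β. That need not carry over to your enzyme, but if it does, you could mistake missing subunit contacts for isoform biology.

Express the sensor and a singly tagged version of the same isoform separately in the cells you will image. Compare cleared extracts by size-exclusion chromatography, including a known full-size complex as a marker. Later elution means smaller species. Probe supernatant and pellet for the tag on a denaturing gel, and read that first.

Fragments mean you must tackle cleavage and repeat. Heavy pelleting, or two late profiles, means you should revise extraction and examine untagged protein. When only the intact sensor runs late, try altering linkers or tag placement and size it again. When both are intact and full size, move on to functional calibration.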